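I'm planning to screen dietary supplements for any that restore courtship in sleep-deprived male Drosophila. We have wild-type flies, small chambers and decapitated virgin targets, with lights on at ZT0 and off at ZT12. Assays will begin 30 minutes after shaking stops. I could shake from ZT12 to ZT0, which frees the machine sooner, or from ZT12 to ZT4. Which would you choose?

A rescue screen depends on the challenge producing something to rescue. Whenever a challenge is too brief, or is assessed at an hour when performance holds up, helpful and useless treatments look alike.

Your first schedule has that weakness. Males shaken only through the twelve dark hours court at nearly normal levels the next morning, possibly because dawn rouses them, although that idea is untested. You could discard a useful supplement for lack of any deficit to correct. Moving the twelve hours to ZT16-ZT4 does lower courtship, but sixteen hours gives a severe impairment.

So choose ZT12-ZT4, shaking for about 15 seconds each minute, and confirm the deficit in unsupplemented males against rested ones tested alongside them. Before screening, also run a group from ZT20 to ZT4 at 30 seconds each minute. These flies get equal total shaking and the same finishing time, with more opportunity to sleep. They should court much more than the sixteen-hour group, which would support treating your deficit as a result of lost sleep rather than mechanical stress.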